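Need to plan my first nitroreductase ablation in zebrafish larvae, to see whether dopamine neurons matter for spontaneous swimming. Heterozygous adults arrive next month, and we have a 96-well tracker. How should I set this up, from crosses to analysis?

Outcross the heterozygotes to wild types, giving half carriers and half sibling controls, and sort by fluorescence at 2 to 3 days post fertilization (dpf). Avoid PTU, which can alter behavior. Compare carriers and noncarriers, each with drug or vehicle, since metronidazole itself can affect swimming. Aim for 24 larvae per group in each of three clutches.

Check which enzyme your line carries. For original nitroreductase, start with fresh 10 mM metronidazole in embryo medium with 0.2% DMSO from 3 to 5 dpf, shielded from light and replaced daily. For NTR 2.0, try 1 mM for 24 hours. Pilot doses on your first clutch, and try about 2 mM ronidazole if killing is poor or larvae look sick.

Wash, allow a day's recovery, and track at 6 dpf, with animal approval covering that age. Randomize groups across the plate, excluding larvae with uninflated swim bladders and recording how many. At 28°C and a fixed time of day, acclimate for 30 minutes and record for an hour under steady light. Afterward, confirm cell loss by tyrosine hydroxylase staining in a subset, since some dopamine clusters may be spared.

Make distance traveled your primary measure, with bout frequency and speed separating initiation from motor ability. Fit a model including clutch and test the genotype by drug interaction, which isolates the ablation effect.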